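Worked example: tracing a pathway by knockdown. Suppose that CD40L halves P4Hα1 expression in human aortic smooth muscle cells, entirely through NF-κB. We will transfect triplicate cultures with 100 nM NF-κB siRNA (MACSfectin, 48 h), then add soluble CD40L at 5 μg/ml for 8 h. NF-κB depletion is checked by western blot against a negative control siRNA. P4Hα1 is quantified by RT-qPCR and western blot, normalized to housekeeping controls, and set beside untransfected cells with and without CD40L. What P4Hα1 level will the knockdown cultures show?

Let's set untreated cells at 100 and CD40L-treated cells at 50. We're told that the whole drop runs through NF-κB, so removing NF-κB should remove it, unless our handling moves P4Hα1 separately.

Only the knockdown cultures in that comparison receive MACSfectin and siRNA. Cationic reagents can stress cells, and 100 nM duplex can cause off-target silencing or an interferon response. Could that shift the baseline? To hide a full rescue, transfection would have to halve P4Hα1 relative to the housekeeping controls, and to fake one it would have to double it. Modest shifts are plausible, but nothing here points to a selective twofold effect on this collagen-processing enzyme, and normalization largely absorbs simple cell loss. We can also probe our existing control siRNA lysate for P4Hα1 to gauge the general transfection effect.

Next we look at the CD40L. At 5 μg/ml it could bring along some endotoxin, but that also signals largely through NF-κB, and our premise already assigns the halving to CD40L. It doesn't alter the prediction.

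Finally, siRNA leaves some protein behind. Forty-eight hours is a reasonable interval for depletion, and our western checks it, so residual signalling is more likely to trim the rescue than abolish it.

We therefore expect the knockdown cultures to show P4Hα1 near the untreated level, approaching twice that with CD40L alone. As a rough estimate, good knockdown gives 80 to 100 on our scale, with the mRNA giving the clearer readout at 8 h.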